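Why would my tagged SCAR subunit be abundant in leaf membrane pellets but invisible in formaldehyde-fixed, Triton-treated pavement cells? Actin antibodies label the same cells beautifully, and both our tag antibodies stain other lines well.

My best bet is that Triton extracts it. SCAR is peripherally membrane-associated and may crosslink poorly, while actin survives. In order, I'd consider:

1. The protein washes out, which can happen even if it resists Triton in pellets. Anchor it first with the crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester). Use fresh 400 µM MBS for 20 minutes, then 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde for an hour, both at room temperature in PEM buffer with 0.05% Triton. Wash, freeze-shatter and permeabilize in 0.1% Triton. This retains ARP2/3 but is less certain for SCAR, so compare with and without MBS. Detergent-free fixation or 0.1% saponin may help, but don't assume either replaces MBS.
2. The tag is masked within the SCAR complex or by crosslinking, but exposed on denaturing blots. Try methanol at −20°C for 10 minutes, or citrate antigen retrieval.
3. There is too little per cell. Pellets concentrate protein from the whole leaf, so try young, expanding pavement cells with tyramide amplification.

Run these alongside untagged plants. If the tag is fluorescent, first watch it through fixation and Triton. Otherwise, a complementing fluorescent fusion imaged live is your fallback.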